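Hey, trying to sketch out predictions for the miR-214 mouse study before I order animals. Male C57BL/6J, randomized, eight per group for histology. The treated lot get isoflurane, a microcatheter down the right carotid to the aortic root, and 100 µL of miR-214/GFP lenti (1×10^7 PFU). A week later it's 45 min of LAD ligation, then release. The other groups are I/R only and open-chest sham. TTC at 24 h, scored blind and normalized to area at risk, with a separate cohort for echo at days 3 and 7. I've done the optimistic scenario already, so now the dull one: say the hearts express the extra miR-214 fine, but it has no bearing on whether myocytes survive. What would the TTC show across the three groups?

If miR-214 has no bearing on survival, any difference between the two ischaemic groups must come from the rest of the treatment, since only one receives the earlier anaesthetic, catheter and vector.

Isoflurane and surgical stress can both precondition the heart. However, the early window lasts a few hours and the delayed window roughly one to three days. Ligation comes on day seven, after both should have closed.

The vector could also provoke inflammation. A dose of 10^7 units is modest, and it enters an aortic flow of roughly 15 mL per minute, of which only around 5% goes to the coronaries. The innate response to lentivirus largely subsides within a few days, and a week of GFP expression is unlikely to injure much myocardium, particularly in C57BL/6 mice, which respond weakly to it. With eight animals per group and a standard deviation of roughly 8 percentage points, these effects would need to shift infarct size by about 10 points to show clearly. Against 45 minutes of ischaemia, any residual effect is probably much smaller.

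The expected TTC result is therefore uniformly red sham hearts with essentially no infarct, and substantial pale infarcts of similar size in the I/R-only and miR-214 groups, roughly 40–50% of the area at risk. The area at risk should also match between those two groups, while shams have one only if the suture is tied for dye injection. A GFP-only vector group would help attribute any protection that did appear, but its absence does not change this prediction.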